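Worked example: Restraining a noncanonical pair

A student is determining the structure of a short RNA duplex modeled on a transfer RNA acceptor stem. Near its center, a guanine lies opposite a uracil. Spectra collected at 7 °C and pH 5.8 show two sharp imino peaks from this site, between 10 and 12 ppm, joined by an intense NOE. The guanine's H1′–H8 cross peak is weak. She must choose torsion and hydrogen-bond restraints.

Restrain the guanine to anti and enter the usual wobble bonds, from guanine N1–H to uracil O2 and from uracil N3–H to guanine O6. Both iminos bond to carbonyls and lie close together, explaining their shifts and mutual NOE.

A weak H1′–H8 peak can mislead when two guanines face each other, because they may exchange syn and anti roles and broaden the syn signal. Here the partner is uracil, so that exchange does not apply. The intensity can be read normally, and refinement can proceed without a modified sample.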